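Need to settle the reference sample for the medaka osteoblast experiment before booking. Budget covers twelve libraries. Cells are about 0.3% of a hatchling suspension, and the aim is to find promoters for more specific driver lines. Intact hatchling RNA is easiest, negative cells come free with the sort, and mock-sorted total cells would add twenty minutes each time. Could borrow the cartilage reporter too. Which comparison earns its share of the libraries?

The negative cells and the cartilage reporter both earn a place. I'd allocate the twelve like this:

1. Make four osteoblast libraries from independent pools of hatchlings.
2. Make four from live negative cells from those same sorts. They share the dissociation and sorting history, and show which genes are enriched over the rest of the animal.
3. Make four from stage-matched cartilage reporter cells. Chondrocytes share many skeletal genes with osteoblasts but are diluted in the negatives, so this comparison catches the promoters most likely to give a leaky driver.

Skip the mock sort, because at 0.3% the negatives are practically the total suspension already. Intact RNA would confound cell identity with handling effects.

Collect similar cell numbers for every sample, use one library kit, and sort both lines on the same days. Leave a gap between the positive and negative gates, and check that the cartilage reporter doesn't also label osteoblasts at this stage. If you can't borrow it, run six positive and negative pairs.

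Autofluorescent or weakly labelled digestive cells may sort as positives, and their abundant, tissue-specific transcripts can outrank real markers. Gate against non-transgenic siblings and check a pilot sort by qPCR for trypsin and elastase. If these are enriched, remove the viscera before dissociating.

Favour well-expressed genes enriched over both references, using sp7, bglap and col2a1a to check the sorts and searching at least as far down as the known osteoblast markers. Before cloning promoters, test your shortlist by in situ in whole hatchlings, which reveals expression in rare cells or tissues that dissociate poorly.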